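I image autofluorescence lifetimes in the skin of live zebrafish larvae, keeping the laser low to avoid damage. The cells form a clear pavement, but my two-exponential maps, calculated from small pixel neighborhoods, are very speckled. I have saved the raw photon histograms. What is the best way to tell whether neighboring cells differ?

Sum each cell's interior histograms into h(t), then compare the phasor coordinates g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where ω is 2π times your laser's repetition frequency. Individual fit components remain unreliable even after summing.

If you also fit those histograms, mean lifetimes may exceed your map values, possibly because sparse neighborhoods underrepresent slow decay. That happens in dim retinal recordings, but reports are mixed and zebrafish may differ. Photon counts and fitting algorithms can affect the gap, so measure it on identical images, and never mix methods between groups.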